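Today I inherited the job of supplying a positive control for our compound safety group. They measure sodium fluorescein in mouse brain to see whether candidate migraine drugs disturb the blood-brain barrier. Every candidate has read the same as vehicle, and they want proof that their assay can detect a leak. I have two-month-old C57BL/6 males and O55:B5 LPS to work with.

The usual control is one LPS injection, increased until it works, but I could go straight from barely any leak at 3 mg/kg to deaths at 5 mg/kg. I will repeat a smaller dose instead: 2 mg/kg intraperitoneally, one hour after lights-off, two days running, with fluorescein given 24 hours after the last injection. That should provide a steady positive signal while sparing nearly every mouse. Since labs report mixed results, I will verify survival and separation from time-matched vehicle animals in a small batch before anyone relies on it.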